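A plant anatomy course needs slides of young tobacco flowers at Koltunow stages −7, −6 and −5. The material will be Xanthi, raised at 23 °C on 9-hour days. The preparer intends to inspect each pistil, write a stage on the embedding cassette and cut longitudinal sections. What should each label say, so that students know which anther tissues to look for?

A stage number bundles together events in separate organs. The table pairs unfused carpels with −6 and the tapetum with −5, so the pistil predicts the anther only if both keep that schedule. In these plants they do not, because the inner tapetum forms before the carpels fuse. An open pistil can thus accompany anthers with or without a tapetum, and it follows that each organ needs its own observation.

Read carpel fusion, inner tapetum and outer tapetum from each bud's sections. Then put two stages on every label, such as "pistil −6, anther −5, inner tapetum only".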